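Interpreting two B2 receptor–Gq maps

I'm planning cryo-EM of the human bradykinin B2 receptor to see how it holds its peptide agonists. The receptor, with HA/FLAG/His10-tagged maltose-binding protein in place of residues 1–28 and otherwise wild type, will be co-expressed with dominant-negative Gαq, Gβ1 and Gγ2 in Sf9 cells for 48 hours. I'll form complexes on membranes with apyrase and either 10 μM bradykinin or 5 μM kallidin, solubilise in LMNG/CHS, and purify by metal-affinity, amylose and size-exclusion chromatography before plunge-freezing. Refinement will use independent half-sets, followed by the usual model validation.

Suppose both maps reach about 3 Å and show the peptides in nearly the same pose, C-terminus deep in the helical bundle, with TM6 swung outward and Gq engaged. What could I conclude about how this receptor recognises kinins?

Your ligand supply looks ample. Both kinins bind B2 with roughly nanomolar affinity, so 5–10 μM is around a thousand times the dissociation constant or more. Even a milligram of receptor fusion in 50 mL is only about 0.2 μM, leaving a large excess. Peptide could be degraded or dissociate during hours of purification, so keep it in the buffers, but clear density in the pocket would show that enough survived.

A subtler possibility is that membrane aminopeptidases remove kallidin's extra N-terminal lysine, turning it into bradykinin. Conversion would have to affect most of the bound peptide to give you the same complex twice. Density for that lysine would answer this, with mass spectrometry as a fallback if it is disordered. The matching poses aren't themselves suspicious, because the peptides share nine residues and the extra one lies at the open end of the pocket.

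Replacing residues 1–28 could remove some outer contacts, but is unlikely to create a false pose deep in the bundle.

You could conclude that B2 recognises both kinins through a common binding mode in its active, Gq-coupled state, with the shared C-terminal Phe-Arg buried and kallidin's extension accommodated near the extracellular entrance. At about 3 Å, you should be able to assign the main side-chain contacts where local density is good, and those around the terminal arginine would help explain why des-Arg kinins bind B2 poorly. How much each contact contributes to affinity or to driving TM6 outward would need mutagenesis with binding and signalling assays.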